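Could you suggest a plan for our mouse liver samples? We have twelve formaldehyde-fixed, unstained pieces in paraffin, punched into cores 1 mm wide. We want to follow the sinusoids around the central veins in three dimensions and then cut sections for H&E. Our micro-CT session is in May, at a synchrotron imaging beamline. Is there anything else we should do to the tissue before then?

Keep the cores in paraffin, scan with phase retrieval, and section as usual. Liver in wax can lack contrast on laboratory scanners, whose flux and coherence are limited. There, a poor pilot would justify freeze-drying fixed tissue and embedding it afterwards, at the cost of perhaps two-thirds of its volume. Your session is at a synchrotron, which supplies far more flux and coherence, so you have no reason to accept that shrinkage. Results vary between facilities, so confirm that sinusoids are traceable in your first reconstruction, and later match it to that core's H&E.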